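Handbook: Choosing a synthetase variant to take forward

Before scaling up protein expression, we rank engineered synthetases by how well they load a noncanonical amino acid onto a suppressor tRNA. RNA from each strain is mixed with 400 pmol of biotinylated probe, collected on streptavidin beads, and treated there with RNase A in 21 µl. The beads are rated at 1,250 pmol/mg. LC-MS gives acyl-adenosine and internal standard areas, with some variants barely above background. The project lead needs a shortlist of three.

1. Set bead mass before ranking anything. Use 1.25 × probe ÷ capacity, here 0.4 mg. Doubling a sufficient pellet can remove more than half the signal from a digest this small, enough to make a good enzyme look poor.
2. Check existing records and repeat samples that received extra beads. An internal standard added after digestion cannot correct for product that never left the pellet.
3. Confirm the mass on one RNA preparation with triplicates at 0.2, 0.4, and 0.8 mg, because the rule rests on narrow evidence. Adopt the smallest amount with near-maximal response for all variants.
4. If peaks remain faint, raise RNA input equally for every strain. Signal need not scale with input, so dividing by micrograms will not reconcile unequal loads.
5. Add the 2′ and 3′ peak areas, divide by the standard area, and multiply by total supernatant volume ÷ aliquot volume. This corrects for dilution by retained wash buffer.
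6. Shortlist the three highest replicate means obtained under these matched conditions, so that differences in bead recovery do not pick the winners.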